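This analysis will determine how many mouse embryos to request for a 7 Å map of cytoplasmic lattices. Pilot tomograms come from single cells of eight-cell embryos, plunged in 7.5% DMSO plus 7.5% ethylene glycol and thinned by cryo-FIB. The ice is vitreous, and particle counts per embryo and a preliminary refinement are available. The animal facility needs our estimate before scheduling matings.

The pilot cells are about 35 µm wide, yet they received the dose for an 80 µm embryo. This roughly threefold excess lowers protein contrast and impairs alignment while passing every ice check, so extrapolating from the pilot could inflate the animal request.

We will first freeze well-separated blastomeres in 2.33% of each agent, which vitrifies such cells reliably. Because 1.75% each is inadequate and freezers differ, we will bracket 2.33% and adopt the lowest dependable concentration.

Using the new data, we will refine subsets of N particles, record each resolution d, and fit 1/d² against ln N. The slope equals 2/B, with a smaller B-factor indicating better data. From a point (N₀, d₀) on that line, with d₀ in ångströms, the requirement is N = N₀ × exp[(B/2)(1/7² − 1/d₀²)]. Dividing by usable particles per embryo gives the request.

The benefit of lowering cryoprotectant alone has not been quantified, so we will assume no fixed saving. We will compare both preparations using the same microscope, thickness and defocus.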